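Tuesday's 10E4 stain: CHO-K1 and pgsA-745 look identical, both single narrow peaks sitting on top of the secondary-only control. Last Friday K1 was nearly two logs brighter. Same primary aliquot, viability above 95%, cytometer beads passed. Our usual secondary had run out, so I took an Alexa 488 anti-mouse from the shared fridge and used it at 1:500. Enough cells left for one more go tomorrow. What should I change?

Change the secondary to an anti-mouse IgM (µ chain specific). 10E4 is an IgM, and the borrowed antibody is probably anti-IgG, which would leave both lines at background. Check its label today: Fc or subclass specific antibodies will miss IgM, and IgG (H+L) detects it unreliably.

For tomorrow, I would do the following:

- Test the new secondary first, without spending cells. Spot 10E4 on nitrocellulose, block, probe and image, or use beads known to capture mouse IgM.
- Harvest with EDTA. Trypsin strips heparan sulfate proteoglycans and is my next suspect if Tuesday's harvest differed from Friday's.
- Keep Friday's primary dilution, then use the secondary at about 2–5 µg/mL for 30 minutes on ice in the dark.
- Run both lines with secondary-only controls, and confirm that the channel matches the fluorophore. About 100,000 cells per tube will do.
- If cells allow, add a K1 tube with a fresh 10E4 aliquot, in case yours has suffered since Friday.

If the borrowed vial turns out to be anti-IgM, it may have degraded or been too dilute, so use a different one anyway. If you can't find any by tomorrow, use directly conjugated 10E4, or replate the cells and wait for your usual secondary.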